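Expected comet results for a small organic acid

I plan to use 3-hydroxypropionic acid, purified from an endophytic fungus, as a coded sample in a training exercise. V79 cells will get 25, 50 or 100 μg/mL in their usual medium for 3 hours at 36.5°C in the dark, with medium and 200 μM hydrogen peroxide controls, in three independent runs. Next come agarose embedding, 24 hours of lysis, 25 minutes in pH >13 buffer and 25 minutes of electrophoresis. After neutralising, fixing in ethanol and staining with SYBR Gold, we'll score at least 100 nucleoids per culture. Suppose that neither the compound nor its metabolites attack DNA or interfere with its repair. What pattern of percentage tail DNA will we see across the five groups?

With direct damage and repair effects excluded, I need to look for indirect ways of getting tails. The compound has a molar mass of about 90, so the doses are roughly 0.28, 0.56 and 1.1 mM. It is an acid, and low pH can damage DNA, but I would need the medium to fall to around pH 6.5 or below. Usual media contain roughly 14 to 44 mM bicarbonate, so I expect only a small dip, with a negligible change in osmolality.

Could dying cells supply the tails? That would require appreciable death and DNA fragmentation within three hours. About 1 mM of a small, almost fully ionised hydroxy acid in buffered medium is unlikely to do that. A viability count at harvest would document this, but I see no reason to predict a false dose response.

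Then I go through the handling. The free acid is largely washed away before lysis, so it has little opportunity to affect the alkali, electrophoresis or SYBR Gold. Harvesting, warm agarose and long lysis can raise the background slightly, but they do so in every group, and ethanol fixation comes after migration. Darkness limits light damage. The medium matters most for the peroxide, because any pyruvate consumes it, as do the cells, and breaks are repaired during the three hours. That could shrink the positive response, although 200 μM is a substantial challenge and will probably remain clearly detectable.

I therefore expect the medium control and the 25, 50 and 100 μg/mL groups to show similarly low tail DNA, roughly a few percent up to 10%, with no dose trend. Only the hydrogen peroxide group should stand clearly higher, probably at some tens of percent. The coded sample should be scored as negative.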